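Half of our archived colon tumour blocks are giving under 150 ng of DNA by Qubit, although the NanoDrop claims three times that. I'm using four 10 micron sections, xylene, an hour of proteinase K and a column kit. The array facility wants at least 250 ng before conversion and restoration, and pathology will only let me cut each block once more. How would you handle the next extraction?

I would digest overnight, since one hour probably leaves much of your DNA in undigested, crosslinked tissue. Trust the Qubit, as NanoDrop also counts RNA, degraded nucleic acid and contaminants.

Trial this on expendable blocks of similar age before the final cut:

- Request eight 10 micron sections plus an H&E to guide macrodissection. Split them between two tubes, holding one back cold and dry.
- After xylene, wash twice with ethanol and let it evaporate fully.
- Digest at 56 °C with shaking, typically with 20 µl proteinase K (20 mg/ml) in 180 µl buffer. Add another 20 µl next morning and continue until clear, up to 48 hours.
- Heat at 90 °C for one hour to reverse crosslinks. Going hotter or longer can cost double-stranded DNA.
- Elute in 30 µl after a five minute soak, then pass the eluate through again.

Run the Infinium FFPE QC qPCR before conversion, looking for a delta Cq below 5, because extra mass will not rescue badly damaged DNA.

If yield is still short, extract the reserve, trying an FFPE bead kit if digestion looked complete. Keep your first extracts too, since pooling those that pass QC with new DNA from the same block may get you past 250 ng.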